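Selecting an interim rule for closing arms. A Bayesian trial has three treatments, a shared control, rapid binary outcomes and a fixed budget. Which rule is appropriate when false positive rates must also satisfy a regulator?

I would use posterior probability thresholds at a few prespecified looks, calibrated by simulation to the regulator's familywise error limit, usually 2.5% one-sided. Bayesian rules do not control that rate automatically.

1. Keep control open throughout and randomise equally among open arms, which protects every comparison.
2. Review at about one third and two thirds of the budget, since earlier looks often discard good treatments.
3. Close an arm for futility when its predictive probability of final success falls below about 5 to 10%. Calibrate this as non-binding, so the monitoring committee can overrule it.
4. Allow early success only on overwhelming evidence, such as a 0.999 probability of beating control. Start the final threshold near 0.99 with weak priors, then tune it.
5. Simulate across plausible control rates, including cases where only some treatments work and any reallocation of unused places. Confirm the result with 100,000 fresh runs per key null scenario.

Closing arms by expected loss is better when the main aim is choosing one treatment economically and the costs are defensible, but it needs the same calibration and is harder to explain. It can raise false positives even with a fixed total, probably because an arm closed on a lucky run can still win. If you use it, enlarge the first stage until simulated error meets the limit, then tune early stopping.

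If the regulator wants analytical proof of strong error control, use a frequentist multi-arm, multi-stage design with Bayesian futility monitoring. Agree the rule and simulation scenarios with them before finalising the protocol.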